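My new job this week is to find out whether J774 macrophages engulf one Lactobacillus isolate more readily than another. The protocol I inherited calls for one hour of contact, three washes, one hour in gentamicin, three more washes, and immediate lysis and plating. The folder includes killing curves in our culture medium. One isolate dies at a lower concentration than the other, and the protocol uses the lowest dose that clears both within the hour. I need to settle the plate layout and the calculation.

The unequal gentamicin sensitivity makes me pause, so I should think through when it matters. Macrophages take up aminoglycosides by pinocytosis. When the drug stays in the medium for many hours, even at a low dose, it can act on intracellular bacteria and make the more sensitive strain appear to survive worse. That is why a survival time course should continue in antibiotic-free medium, with supernatants plated to watch for regrowth.

My cells, however, are lysed straight after a one-hour kill. There is no long incubation in the drug, and the question is only about uptake. The inherited protocol suits that question, so I will run it as written.

1. I will seed equal numbers of macrophages, with triplicate wells for each isolate on the same plate.
2. I will add about one bacterium per cell and plate dilutions of each inoculum, since equal optical densities need not mean equal viable counts.
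3. After one hour, I will wash three times and apply the established gentamicin dose for one hour. The curves already show that this clears both isolates.
4. I will wash three times with warm drug-free medium so that gentamicin is not carried into the lysate. Plating the last wash will confirm that few live bacteria remain outside.
5. I will check that the monolayers are intact, lyse them, and plate dilutions to count colony-forming units (CFU).
6. I will calculate percentage uptake as 100 × lysate CFU / inoculum CFU, with both expressed per well.

After repeating this on separate days, I can compare the percentages and report any consistent difference as a difference in uptake of viable bacteria. The layout needs no extra arm.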